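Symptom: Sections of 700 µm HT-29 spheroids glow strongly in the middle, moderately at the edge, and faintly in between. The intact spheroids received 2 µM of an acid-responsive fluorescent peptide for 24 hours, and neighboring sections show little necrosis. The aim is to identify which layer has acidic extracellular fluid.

Most people first wash harder, assuming that a membrane-binding peptide should fade inward. Yet this is the expected pattern for pH-low insertion peptide (pHLIP) variant 3, whose daylong retention in acidic tissue probably outweighs poor penetration.

Remedy: Keep the protocol, treat matched spheroids with non-inserting K-pHLIP, and overlay the depth profiles. Treat the shared rim as nonspecific. Locate the dip, usually 50-100 µm in, and score the much brighter interior as acidic if the control stays dark there. That check matters because generality across cell lines remains unproven.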